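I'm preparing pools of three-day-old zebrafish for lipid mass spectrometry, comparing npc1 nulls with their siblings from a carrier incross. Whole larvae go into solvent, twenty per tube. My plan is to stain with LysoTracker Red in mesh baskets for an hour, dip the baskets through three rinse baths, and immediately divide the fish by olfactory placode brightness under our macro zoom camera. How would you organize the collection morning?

Your three dips take only moments, whereas the contrast you need takes hours. Mutants stand out by holding dye after their siblings lose it. Dividing them immediately would mix genotypes and shrink any lipid difference.

Add a fourth bath of dye-free egg water and park the baskets there for two hours, covered, at 28.5°C. When a control basket of wild types has gone dim, pool larvae with still-bright placodes as mutants. This approach is not widely tested, so confirm a practice sort by PCR before committing fish to solvent.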